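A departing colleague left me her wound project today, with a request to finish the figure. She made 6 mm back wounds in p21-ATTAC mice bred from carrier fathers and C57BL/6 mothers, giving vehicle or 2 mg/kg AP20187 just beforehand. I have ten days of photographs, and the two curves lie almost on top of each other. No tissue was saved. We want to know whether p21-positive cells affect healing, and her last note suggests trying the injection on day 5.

Curves like these come from a chain of events: the transgene makes caspase, the drug activates it, cells die, and repair slows if those cells were needed. Her cross gives only heterozygous carriers, so the chain may have failed at its first link. Without tissue, I have to call the result inconclusive.

Copy number is what I should change first. Intercrossing carriers will give about one quarter homozygotes, which I can identify with PCR for both the inserted and empty locus. I will repeat her regimen in those, with heterozygotes alongside and vehicle groups for each.

Her original timing should stay. Cells at the margin turn existing mRNA into p21 as soon as an hour and a half after injury, and by day 5 their main contribution has probably passed. My endpoint will be area relative to day 0 across the first three days.

I cannot assume two copies will work, since the evidence is slim and other groups have had mixed outcomes. I will harvest extra wounds at 24 hours and count dermal cells containing p21 protein.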